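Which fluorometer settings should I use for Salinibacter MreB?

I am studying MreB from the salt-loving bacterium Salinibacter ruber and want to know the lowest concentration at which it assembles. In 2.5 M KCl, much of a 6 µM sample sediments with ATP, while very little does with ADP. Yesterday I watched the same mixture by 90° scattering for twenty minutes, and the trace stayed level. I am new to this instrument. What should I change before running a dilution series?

The natural first move is to turn up the gain, but that amplifies the background too. A halophilic actin can sediment without scattering detectably, so try adding a crowding agent. It probably gathers short or unstable filaments into brighter bundles. This advice rests on a single haloarchaeal protein, so test it on your MreB first.

Set up your top concentration with and without 17.6% PEG 8000, add 3 mM MgATP, and leave the tubes for three hours at 37 °C. Make matching ADP and protein-free tubes. Look for crystals, since PEG lowers KCl solubility, and read at 90° and 315 nm. Tune the PEG until ATP gives a clear signal and ADP stays near background.

Use those conditions for a series bracketing the concentration where pelleting begins, and reread a few tubes later to verify the plateau. After subtracting PEG blanks, fit intensity against total protein C as I = b + m·max(0, C − Cc). The breakpoint Cc is your critical concentration. Crowding can move it, so compare it with PEG-free pelleting and call both values apparent.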